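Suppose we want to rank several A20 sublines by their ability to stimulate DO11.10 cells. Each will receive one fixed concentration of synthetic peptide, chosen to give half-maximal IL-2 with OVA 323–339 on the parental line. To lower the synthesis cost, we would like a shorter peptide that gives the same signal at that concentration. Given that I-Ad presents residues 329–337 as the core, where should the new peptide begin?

The IL-2 response in this system depends on residues farther from the core than the standard backbone contacts reach. Stopping at P-2, two residues before the core, raises the half-maximal concentration about sevenfold and lowers the plateau by about a third.

To see the consequence, take a simple saturation curve, R = M × c/(c + E), where c is dose, M is the plateau and E is the half-maximal dose. At your chosen dose, c = E, the parent gives M/2. The P-2 peptide gives (2M/3) × 1/(1 + 7) = M/12. In this model, only a sixth of the signal remains.

Adding glycines at P-3 and P-4 restores M but leaves the half-maximal dose at three to four times E. The signal becomes M/4 to M/5, still half the target or less.

Matching the parent requires recovering both parameters, and four native flanking residues do that, despite preserving the overlapping 327–335 register. The starting residue is therefore 329 − 4 = 325. Use native 325–337 with a C-terminal amide at your planned molar dose.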